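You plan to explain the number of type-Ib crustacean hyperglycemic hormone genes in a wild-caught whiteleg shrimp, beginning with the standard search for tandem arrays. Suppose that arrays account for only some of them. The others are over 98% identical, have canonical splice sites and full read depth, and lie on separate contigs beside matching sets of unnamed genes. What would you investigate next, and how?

The informative detail is that the neighbors recur too, so the gene is only part of whatever was copied. Counting a part without recognizing the whole credits the gene family with multiplication that belongs to a larger structure.

Full depth argues against separate haplotypes, leaving a real repeat. This could be a host segmental duplication, but the species has an endogenous nimavirus carrying a type-Ib gene, and the unnamed neighbors may be viral. If so, both family size and duplication number would be overstated.

I would test whether these are one host-like gene in many copies of that virus, since splice sites do not establish host ownership. I would collect BLASTN matches to the shared region and extend their consensus stepwise to both termini, seeking support from three loci throughout. Next I would look for viral polymerase, capsid and envelope genes with profile searches, because amino acid identity can be below 30%. After mapping the consensus back, I would divide nonoverlapping matched length by its length and compare the quotient with the number of unexplained genes. Those confirmed within a viral element would be reported separately and removed from the host count.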